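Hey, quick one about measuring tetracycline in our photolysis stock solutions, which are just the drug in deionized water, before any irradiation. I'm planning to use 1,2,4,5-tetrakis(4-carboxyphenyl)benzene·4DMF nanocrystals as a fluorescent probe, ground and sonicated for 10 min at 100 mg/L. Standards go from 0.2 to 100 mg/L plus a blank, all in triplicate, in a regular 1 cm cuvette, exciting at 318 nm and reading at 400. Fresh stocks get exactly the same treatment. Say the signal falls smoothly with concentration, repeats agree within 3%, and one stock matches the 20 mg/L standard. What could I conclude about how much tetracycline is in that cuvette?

Let's follow everything that goes into the cuvette. First, the excitation light meets tetracycline as well as the crystals. At 20 mg/L we have about 45 µM drug, giving an absorbance of very roughly 0.4 at 318 nm across 1 cm, with a little more light lost at 400 nm. That alone could cut the signal by a third or so, even if the drug never touched a crystal. But this inner filter effect tracks tetracycline concentration, and our standards experience it too. To fool us, the stock would need another substantial absorber or quencher, and fresh drug in deionized water offers none. A brief reading also delivers too little light to photolyse much of it.

Next come the water, grinding and sonication. The DMF is only hydrogen-bonded, so we could leach it, alter the lattice or change how quickly particles settle. Complete release would give roughly 35 mg/L DMF, which absorbs essentially nothing at our wavelengths. Whatever form the probe takes, it gets the same treatment in standards and stocks. Drift would have to be comparable to the signal differences between standards to spoil the match, and a smooth curve with 3% repeats argues against that.

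Finally, the drug itself can shift the pH of unbuffered water, especially as the hydrochloride, and so change the probe's carboxyl groups or stick differently to the crystals and walls. With the same drug form and water, though, equal concentrations produce equal shifts, so the calibration already includes this.

We can therefore conclude that the cuvette holds about 20 mg/L tetracycline, on the same basis as the standard, with precision set by the scatter and the local slope. If the standards are labelled by final cuvette concentration, we multiply by any dilution to get back to the stock. The match doesn't establish binding to the probe or validate irradiated samples, whose products may also absorb, but neither is needed for this measurement.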